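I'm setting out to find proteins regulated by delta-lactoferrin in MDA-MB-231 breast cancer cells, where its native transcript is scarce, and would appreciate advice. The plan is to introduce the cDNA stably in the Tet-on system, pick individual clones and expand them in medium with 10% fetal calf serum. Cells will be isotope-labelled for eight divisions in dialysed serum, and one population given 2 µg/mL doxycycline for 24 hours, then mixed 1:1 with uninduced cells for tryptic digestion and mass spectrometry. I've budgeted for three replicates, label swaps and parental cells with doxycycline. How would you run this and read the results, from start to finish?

My first thought is whether the uninduced cells will really be off. Tet-on promoters can leak, and ordinary calf serum can carry tetracyclines, which could expose clones to a growth-inhibiting protein during expansion. To mask induction, though, basal expression would have to drive much of the full response. A leak of a few percent would usually only compress ratios slightly. Individual clones can be screened, native transcript is scarce, and eight divisions in dialysed serum should largely remove any earlier serum effect, so I don't expect masking to dominate.

Then I consider what else doxycycline does. At 2 µg/mL it can slow mitochondrial translation and shift some proteins, but over 24 hours that should be limited, and the treated parental cells will reveal it. The labels also have a side reaction, since heavy arginine can become proline and lower heavy peptide signals. Adding roughly 200 mg/L proline suppresses that, and the swaps expose any remainder.

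I would run it as planned. I'd expand the clones, preferably in tetracycline-tested serum, and choose ones with low basal expression, strong induction and normal uninduced growth. After labelling with lysine and arginine, I'd confirm incorporation above about 97% and retained inducibility. I'd then induce for 24 hours, check viability, wash well, mix equal protein amounts, digest and fractionate for mass spectrometry.

I'd identify proteins at a 1% false discovery rate, require two peptides and median-centre the log ratios. I expect most proteins to sit near 1:1, with a minority changing consistently. Real candidates should invert their heavy-to-light ratio on swapping and show no comparable doxycycline response in parental cells. After confirming the best in a second clone, I'd call them regulated by delta-lactoferrin, directly or indirectly, and use early transcript measurements and promoter binding to identify direct targets.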